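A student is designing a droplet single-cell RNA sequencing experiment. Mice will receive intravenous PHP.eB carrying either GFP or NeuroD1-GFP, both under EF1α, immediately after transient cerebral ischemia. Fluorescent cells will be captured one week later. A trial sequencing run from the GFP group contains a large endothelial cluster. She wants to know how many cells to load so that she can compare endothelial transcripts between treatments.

Most people would first divide the desired endothelial count by the trial run's endothelial fraction and load both groups alike.

**Question 1. Why might that fail?**

It assumes that capsid and promoter fix the mixture of labeled cells. PHP.eB enters through endothelium, which both ischemia and cargo can alter. Vessels can supply about half the labeled cells with GFP alone yet almost none with NeuroD1. Sequencing cannot recover cells that the fluorescence gate excluded.

**Question 2. What should determine the loading?**

She needs a pilot of NeuroD1-GFP in ischemic mice at the final dose, route and timing, beside ischemic and healthy GFP controls. The size of the shift is known for very few designs, so she should measure it by staining and cytometry. For each vector, cells to load equals endothelial cells wanted divided by (capture efficiency × that vector's endothelial fraction).

**Question 3. What if hardly any treated endothelial cells fluoresce?**

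She can capture CD31-positive cells from both groups irrespective of fluorescence and assay aliquots for cargo RNA and vector genomes. Missing fluorescence alone cannot distinguish altered entry from silencing, weak expression or cell loss.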